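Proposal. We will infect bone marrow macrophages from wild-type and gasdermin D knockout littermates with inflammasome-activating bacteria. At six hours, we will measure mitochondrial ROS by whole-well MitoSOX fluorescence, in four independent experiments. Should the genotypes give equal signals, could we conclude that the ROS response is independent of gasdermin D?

Review. Genetic background would be the customary objection, but littermates answer it. My concern is that the treatment destroys the source of the signal in one arm. When affected cells cease to register, the most affected group is understated. In injured zebrafish retina, many apparent macrophages lack their usual reporter, possibly because activation lowers it, so counts fall short just where there is damage.

Your wild-type cells will rupture while the knockouts persist. Half as many cells, each twice as bright, would give equality, and you would dismiss a real contribution.

Please run infected and uninfected cells of both genotypes with and without 5 mM glycine, which preserves pore activity while preventing lysis. Add it an hour before infection and maintain it through staining, washing and reading. Confirm that it brings wild-type lactate dehydrogenase release down to knockout levels. Higher wild-type ROS under protection would support a masked contribution, whereas equality despite matched lysis would argue against a large one at six hours.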